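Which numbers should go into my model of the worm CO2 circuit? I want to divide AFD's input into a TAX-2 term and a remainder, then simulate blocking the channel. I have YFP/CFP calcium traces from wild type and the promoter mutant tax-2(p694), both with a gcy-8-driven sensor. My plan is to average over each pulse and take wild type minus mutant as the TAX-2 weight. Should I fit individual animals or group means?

Fix the inputs first, because that weight could have the wrong sign. Your subtraction assumes that p694 removes all TAX-2 function from AFD. Yet the late rise is larger in p694 and missing in the null, tax-2(ot25). Your model would predict that blocking the channel boosts a signal that the null loses.

Record ot25 alongside p694 with the same sensor, aiming for 10–20 animals each. Losing tax-2 reduces gcy-8 activity, so save and genotype dim progeny, use longer exposures, and run wild type at matching settings.

Then replace the pulse average with three values of (Rf − R0)/R0 per animal:

- For the dip, Rf covers 10–30 s after onset and R0 covers 30–10 s before.
- For the rise, use the pulse's last 30 s against the 30 s preceding onset.
- For the spike, use 8–16 s after removal against 16–8 s before.

Fit each separately, treating a phase as zero only if a normal one would be detectable. Keep your remainder term, since neither allele eliminates all activity. The alleles' disagreement is unexplained, so consider the late-rise weight provisional pending AFD-specific rescue.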